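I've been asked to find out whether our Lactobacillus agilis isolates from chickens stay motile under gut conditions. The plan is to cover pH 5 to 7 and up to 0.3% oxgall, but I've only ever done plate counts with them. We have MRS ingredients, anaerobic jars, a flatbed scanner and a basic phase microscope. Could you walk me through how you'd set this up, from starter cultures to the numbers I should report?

I'd use soft MRS agar to measure spreading and microscopy to confirm swimming. Grow three separate colonies per isolate anaerobically overnight at 37 °C, subculture to exponential phase, check for swimmers and adjust to OD600 0.5.

Start with pH 5, 6 and 7, each with 0, 0.15 and 0.3% oxgall. Make MRS with 0.3% agar and cut glucose to 0.5% to limit acidification. Buffer with 100 mM MES for pH 5 and 6, and MOPS for 7. Check pH after autoclaving and after growth, and keep uninoculated plates because bile can precipitate in acid. Bile salts can also soften agar, which could widen halos or hide inhibition. Oxgall in MRS may differ, so compare how far identical small beads sink in those plates at 37 °C, and raise the agar to match the bile-free firmness if needed.

Pour 25 ml per dish, use that day, and stab 1 µl halfway down. Incubate upright in jars, scanning at about 8, 24 and 48 hours. Pilot two isolates to choose one reading time, and include a nonmotile lactobacillus. If spreading is poor everywhere, try 0.2% agar, or use stab tubes for a simple yes or no.

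Also expose cells to matching broths for two hours. Film sealed wet mounts promptly at 400×, scoring 100 cells for travel rather than jiggling. Trust these over halos for whether cells still swim in bile. Run plate counts alongside, since small halos can reflect death or poor growth.

Report halo diameter, percentage of the pH 7 bile-free control, percentage swimming and log change in CFU, as means and standard deviations across three independent days, along with final pH.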